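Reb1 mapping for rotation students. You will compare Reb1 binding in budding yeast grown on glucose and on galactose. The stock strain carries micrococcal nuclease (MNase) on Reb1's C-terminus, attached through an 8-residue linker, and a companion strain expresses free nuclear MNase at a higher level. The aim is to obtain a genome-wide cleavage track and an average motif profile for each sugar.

1. Use the stock strain as it is. A short linker needs testing when a factor's tolerance is unknown, as cutting can be lost. Reb1 gives essentially the same pattern with 8 residues as with 33, so no extra check is required.
2. Treat both strains with 0.1% digitonin for 5 minutes at 30°C to let calcium in, then activate the nuclease with 2 mM calcium chloride.
3. Take a short time course including 30–40 seconds, because signal over background at strong sites declines afterwards. Stop each aliquot with an equal volume of 400 mM NaCl, 20 mM EDTA, 4 mM EGTA and 1% SDS.
4. Sequence the small fragments. Multiply per-base end counts by genome size divided by mapped fragments to make libraries comparable, and subtract the equally scaled free MNase track to remove background.
5. Average 100 bp windows centred on oriented motifs. Expect cuts almost entirely upstream of strong motifs, which is normal for C-terminally tagged Reb1, and proceed to compare the two sugars.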